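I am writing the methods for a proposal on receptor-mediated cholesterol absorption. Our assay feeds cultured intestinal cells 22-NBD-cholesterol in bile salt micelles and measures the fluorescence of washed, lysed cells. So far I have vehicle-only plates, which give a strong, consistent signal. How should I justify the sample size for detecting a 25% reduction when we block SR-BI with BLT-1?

Your calculation assumes that blocking SR-BI will move this signal, and it may not. In Caco-2 cells given micelles, expect essentially no NBD response to BLT-1, even though 21-methylpyrenyl-cholesterol uptake falls by more than 60%. Replication cannot recover an effect that the tracer misses.

Write a validation stage into the proposal.

1. Compare both probes at 5 µM for three hours in lipid mixtures with 2 or 5 mM taurocholate. Favour the one whose uptake rises steeply at 5 mM, showing dependence on micelles.
2. Challenge both with 10 µM BLT-1. Falling pyrene with steady NBD supports specificity. If both fall, repeat without SR-BI, and if neither falls, verify the drug and receptor expression.
3. Estimate replicates per group as 16 × (SD/difference)², using the responsive tracer, for roughly 80% power at 5% significance.

Describe NBD as a passive comparator only after checking carriers, ezetimibe and SR-BI or NPC1L1 knockdown. High ezetimibe doses can suppress its uptake in Caco-2 cells, as can SR-BI loss in mouse macrophages. Published findings conflict, so budget for confirming the pattern locally.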